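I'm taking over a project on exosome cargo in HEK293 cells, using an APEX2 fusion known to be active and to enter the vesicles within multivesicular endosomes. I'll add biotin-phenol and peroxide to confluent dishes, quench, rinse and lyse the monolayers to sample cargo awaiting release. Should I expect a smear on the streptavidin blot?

Labelling vesicles in a dish gives me pause, since particles adrift in a large volume can come out blank while the cells label strongly. Secreted APEX2 vesicles behave that way, probably because of dilution, and have to be pelleted first.

But that requires them to have left the cell. Mine are still inside endosomes in the monolayer, and have never been diluted into the medium. This is ordinary cell labelling, so I expect a smear, with contributions from wherever the fusion sits in the cell.

I'll go ahead on the dish with 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, then quench, lyse and blot.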